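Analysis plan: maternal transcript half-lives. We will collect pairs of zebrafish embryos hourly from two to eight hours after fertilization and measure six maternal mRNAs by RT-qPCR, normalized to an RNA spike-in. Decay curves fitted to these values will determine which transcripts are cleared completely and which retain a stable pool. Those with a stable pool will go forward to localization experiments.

Genomic DNA increases as cells divide, so carryover could mimic a stable pool. We will extract with RNeasy Plus Micro, whose gDNA Eliminator column removes nearly all DNA at low input. RNAqueous Micro's DNase can leave more, some persisting through redigestion. Because supporting evidence is limited, we will check every stage before fitting curves. We will amplify 2 ng of RNA without reverse transcription, alongside no-template controls, targeting a genomic reference-gene sequence and a multicopy repeat, which detects residue the gene misses. Weak repeat-only signals will be accepted. Reference-gene amplification will trigger DNase treatment and retesting.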